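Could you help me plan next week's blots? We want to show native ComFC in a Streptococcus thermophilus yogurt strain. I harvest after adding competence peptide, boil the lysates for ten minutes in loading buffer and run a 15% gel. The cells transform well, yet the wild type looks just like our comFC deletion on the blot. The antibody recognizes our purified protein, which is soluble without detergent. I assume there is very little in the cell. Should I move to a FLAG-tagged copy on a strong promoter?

Hold off on the cloning and first find out whether boiling is costing you the band. ComFC associates with membranes, and its signal can vanish from heated extracts despite its small size and good solubility. Seeing the purified protein does not tell you what happens to a trace of it in hot lysate.

Start with fresh induced cultures of the wild type and the deletion. Break them thoroughly by sonication on ice with protease inhibitors, because you can no longer count on heat to finish lysis or disable proteases. Add reducing Laemmli buffer.

Next comes the step that matters most. Divide each lysate, leaving one tube at room temperature for 10–15 minutes while its partner spends 5 minutes at 95 °C. A third tube at 37 °C for 10 minutes is optional. Treat these as ordinary starting values. Prepare purified ComFC in each way too, and immediately run everything on a single gel with equal amounts of extract per lane. If you can manage only one condition, choose room temperature.

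Read each wild-type lane against its matching deletion lane. The true band may be faint and, without heating, may migrate away from its predicted mass, so its absence in the mutant is the deciding test. A specific band confined to the unheated sample means your earlier blots were false negatives. Adopt the preparation with the best specific signal, and stay with boiling if it ties. The evidence behind this precaution is sparse and the mechanism is unproven, so your strain needs its own comparison.

If nothing shows either way, blot an unboiled membrane fraction and spike a dilution series of purified ComFC into unboiled deletion extract. If the fraction is also blank, report "not detected" with that detection limit. A FLAG construct might then help with signal, but overexpression cannot establish native production and may push protein into the soluble fraction.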